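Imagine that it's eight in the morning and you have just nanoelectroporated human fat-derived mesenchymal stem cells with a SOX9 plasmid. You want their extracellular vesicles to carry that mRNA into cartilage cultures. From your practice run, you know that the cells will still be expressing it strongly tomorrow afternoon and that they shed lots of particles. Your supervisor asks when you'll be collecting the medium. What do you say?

You say, "Starting at noon." Tomorrow sounds sensible, because surely packaging takes time. But the message in vesicles can peak around four this afternoon, just when it peaks in the cells. Particle release peaks around eight tonight, when the cargo is already falling. Tomorrow's cells may be full of message and exporting very little.

So collect and replace the medium every four hours for thirty-two hours, with untreated and buffer-pulsed cells alongside. Isolate the small vesicles by size exclusion and count them. Call that N. Treat their RNA with DNase and count transcripts against synthetic standards. Call that M. Leave reverse transcriptase out of some wells to check for plasmid.

Now add up M as you go, and you have your yield. Divide by the summed N, and you have your pooled loading. Stop when you're gaining lots of particles and hardly any message. Midnight is a fair first guess, although the evidence is slim, so trust your own curve. Finally, check that the message is full length and that recipient cells translate it.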